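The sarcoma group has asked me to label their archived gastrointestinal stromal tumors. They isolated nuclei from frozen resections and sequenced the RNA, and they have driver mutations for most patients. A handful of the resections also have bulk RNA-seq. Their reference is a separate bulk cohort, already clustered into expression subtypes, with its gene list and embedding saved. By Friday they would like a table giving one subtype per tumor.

What should stand for one tumor? A total over all nuclei sounds closest to bulk, yet it really describes whatever survived extraction from one fragment. With uneven recovery and unequal RNA per cell, that mixture may be far from the one in a bulk extract. Extra stomach wall could drag a case toward references that happen to contain muscle. I will therefore let the neoplastic nuclei alone represent it.

Annotation deserves most of my week. These tumors are mesenchymal, so I need markers such as KIT and ANO1 alongside inferred copy-number changes to separate them from fibroblasts, smooth muscle, vessels and immune cells. Then I sum their raw counts by tumor, note their fraction, and save an everything-included total for comparison. I won't integrate across patients, because driver differences could vanish.

The rest I do separately for both versions. First I match quantiles to the log-scale reference. Then I regress each reference gene on batch and genotype, weighting unknown genotypes and mostly normal specimens at zero. A gene's platform offset is mean(observed − expected for that genotype) among my genotyped cases, and it comes off every new profile in that version.

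I restrict to the saved variable genes and impute absent ones by averaging about 15 bulk neighbors, chosen by cosine distance. Finally I apply the reference's centering, project without refitting the embedding, and borrow the nearby labels. I won't report a normal-wall cluster as a subtype, since it reflects contamination.

Before sending anything, I need to see which version sits closer to each matched bulk sample. Experience elsewhere is mixed, this tumor type needs its own validation, and subtypes resting mainly on immune or normal stromal expression might be missed. I will also examine markers and centroid correlations, remembering that mutation agreement is no longer independent. Conflicts go to the neoplastic call, with a look at the normal populations involved. If a case has few tumor nuclei and its label flips on resampling, its row stays blank.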